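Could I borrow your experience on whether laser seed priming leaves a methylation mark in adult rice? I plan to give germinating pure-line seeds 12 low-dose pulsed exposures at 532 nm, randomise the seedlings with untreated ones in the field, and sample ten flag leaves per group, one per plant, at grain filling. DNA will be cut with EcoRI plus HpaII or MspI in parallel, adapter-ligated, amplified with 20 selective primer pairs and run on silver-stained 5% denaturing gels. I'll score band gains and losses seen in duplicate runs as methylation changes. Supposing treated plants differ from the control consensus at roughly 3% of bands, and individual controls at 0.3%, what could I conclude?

A band appears when a fragment is cut at both ends, ligated and matched by the selective primers. HpaII and MspI respond differently to methylation at CCGG, but a sequence change could also create or remove a band. Each band depends on roughly 16 restriction and selective bases, so altering nearly 3% by point mutation would take around one or two mutations per thousand bases. Transposition would require thousands of insertions across the genome. Neither is credible after low-dose green light, which DNA barely absorbs, and the controls show that existing variation in the line is small.

Incomplete digestion or erratic amplification could also imitate methylation. However, these would have to recur in duplicate runs and affect treated plants ten times as often as controls. With both groups processed alike, the 0.3% control figure already includes such errors along with spontaneous variation. If the treatment did nothing, treated plants should sit near that figure too.

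Priming might also shift development, so that flag leaves differ slightly in age. Sampling the same organ at the same stage limits this, and ordinary differences in age and field position among controls evidently produce little variation. A conspicuous difference in heading or senescence would be needed to make this a serious explanation.

The result would support the conclusion that the laser treatment is followed by altered methylation in adult flag leaves, affecting about 3% of the sampled bands, roughly ten times background. Changes in one digest with the band retained in the other are the clearest cases, since they show that the site is still present. The figure applies to the surveyed CCGG sites, and does not establish inheritance, an effect on expression, or that the same marks have persisted since germination.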